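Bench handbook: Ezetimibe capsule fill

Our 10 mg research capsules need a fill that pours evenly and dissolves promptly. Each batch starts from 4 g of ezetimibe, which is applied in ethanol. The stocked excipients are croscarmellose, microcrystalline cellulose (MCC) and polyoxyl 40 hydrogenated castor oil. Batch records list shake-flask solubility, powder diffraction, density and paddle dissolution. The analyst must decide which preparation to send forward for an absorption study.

Picking the batch with the highest solubility and least crystalline drug could send a slow formulation forward. Ezetimibe dried together with MCC can look excellent on both measures yet lose about half its early release, and extra surfactant is unlikely to recover it. Steps 2 and 5 therefore matter most.

1. Dissolve the 4 g of drug and 1–3 g of surfactant in the least ethanol that works, leaving little solvent to remove.
2. Knead with 10 g of croscarmellose and no MCC. The drug then deposits on the carrier that swells rapidly in water.
3. Hold at 40 °C for one day and retain granules of about 0.3–0.85 mm. A fixed cut stops size differences from confusing the comparison.
4. Fold in dry MCC to obtain flow. Expect to need about 40 g. Aim for a Carr's index near or under 20%, calculated as 100 × (tapped density − bulk density) / tapped density.
5. Prepare two controls. One is a dry blend, which shows whether solvent loading helps at all. The other matches your batch in composition and sieve cut but has MCC added before drying, which isolates the order. Both are required because labs disagree, and drying with MCC speeds release in some formulations.
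6. Test each in triplicate with paddles at 50 rpm in pH 4.5 buffer containing 0.45% sodium lauryl sulfate. Select the route and surfactant level at ten minutes, since late samples can hide rate differences.
7. Investigate slow batches with normal solubility, as they may have formed a matrix. Look for aggregates by electron microscopy, and estimate cellulose crystallinity as 100 × (I22.5 − I18) / I22.5 from copper-radiation intensities at those 2θ angles. These are only clues.
8. Repeat the comparison for surfactant-free media, soluble fillers, less MCC or finer granules, because the ranking may shift. Expect any gain in total absorption to be more modest than the dissolution gain.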